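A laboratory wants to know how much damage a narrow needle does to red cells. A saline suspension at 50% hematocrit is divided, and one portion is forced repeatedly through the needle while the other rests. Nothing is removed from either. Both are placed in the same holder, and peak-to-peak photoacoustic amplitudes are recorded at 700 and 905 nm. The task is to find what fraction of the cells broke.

Compare the treated portion's apparent hemoglobin with that of the rested portion. Although lysis conserves hemoglobin, near-infrared amplitude in concentrated blood falls roughly in proportion to the fraction lysed, so it tracks intact cells.

Normalize each amplitude P by fluence and gain. Using the deoxyhemoglobin and oxyhemoglobin extinction coefficients, solve P = εHb·a + εHbO2·b at both wavelengths, and take T = a + b. The lysed fraction is about 1 − T/T0, where T0 belongs to the rested portion. This relation has had little testing and can overestimate heavy lysis, so calibrate with known blood and lysate mixtures.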